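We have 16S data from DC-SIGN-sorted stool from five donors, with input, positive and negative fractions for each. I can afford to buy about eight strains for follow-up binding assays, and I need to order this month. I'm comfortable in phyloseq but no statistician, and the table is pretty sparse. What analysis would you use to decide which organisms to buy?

I'd rank organisms by consistent enrichment within donors and skip significance testing, since five pairs can't reach p < 0.05 in a two-sided Wilcoxon.

1. Remove contaminants using blanks, not habitat alone, then keep ASVs above about 0.1% in the input or positive fraction of at least three donors.
2. List separately, unscored, ASVs undetected in input but recurring in positives and scarce in negatives. Even skin or environmental organisms can bind, though without clean blanks these could be reagent DNA.
3. For the rest, calculate each donor's log2 ratio of positive to negative relative abundance, adding 0.01% to both. Treat absence from both as missing.
4. Rank by median, and plot individual donors.
5. Shortlist those enriched at least twofold in three or more donors, checking that they also exceed input and survive a tenfold pseudocount change.
6. BLAST the sequences, then buy six candidates with clear species matches (up to two from step 2) and two consistently depleted controls.

If donors share few ASVs, rank genera instead. Binding varies by strain, so favour human gut isolates.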